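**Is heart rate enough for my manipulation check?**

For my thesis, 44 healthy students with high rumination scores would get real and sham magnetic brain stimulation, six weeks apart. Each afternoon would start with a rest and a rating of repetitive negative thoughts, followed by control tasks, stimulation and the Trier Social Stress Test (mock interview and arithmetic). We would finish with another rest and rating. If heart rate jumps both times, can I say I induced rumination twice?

Arousal and rumination part ways on repetition. In healthy young high ruminators on your schedule, heart rate rises again, yet the proportion reliably exceeding their opening rumination score goes from about 40% to almost nobody. So no, you can't.

If you must test twice, retain the resting rating, add one immediately before the interview, and examine change from both at each visit before declaring failure. Lower final scores needn't mean relief, as the drop could precede the stress. Since you are still planning, switch to separate real and sham groups, each stressed once.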